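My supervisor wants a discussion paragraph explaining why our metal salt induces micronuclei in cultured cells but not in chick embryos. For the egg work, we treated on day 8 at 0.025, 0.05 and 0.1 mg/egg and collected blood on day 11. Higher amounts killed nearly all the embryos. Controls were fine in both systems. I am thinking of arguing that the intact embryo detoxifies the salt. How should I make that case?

First retest the salt with one dose on day 9, using a newly determined dose range, because you may have no discrepancy to explain. With lethality holding you to a tenth of a milligram, you are well inside the region below 1 mg/egg where day-8 negatives can mislead. Potassium dichromate behaves this way: it is easily missed on day 8 but detectable on day 9, when embryos tolerate about twice as much.

Take the range-finder above 1 mg/egg, provided the salt stays soluble. Choose three or more levels, ending at the highest with at least 40% survival, and include vehicle and positive controls. Leave blood collection on day 11. Three consecutive daily doses are no replacement, since delivering more that way has no proven advantage for detection.

If micronuclei meet your positive criteria, exceeding the historical range dose-dependently or reproducibly, your two systems agree. If a valid retest stays negative, discuss the difference, with detoxification as a hypothesis. Mention that the day-9 approach rests on few chemicals, and show survival under both schedules.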